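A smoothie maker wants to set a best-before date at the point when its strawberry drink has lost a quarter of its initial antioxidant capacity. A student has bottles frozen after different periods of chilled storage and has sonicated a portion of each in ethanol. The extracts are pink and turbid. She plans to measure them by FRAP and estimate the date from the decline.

Develop the colour in the resuspended, turbid extracts, then filter and read immediately, treating standards and blanks alike.

**Why not centrifuge first?** The pellet can carry away reactive material despite sonication, lowering FRAP by perhaps a tenth to a third.

**Won't that cancel when she calculates retention?** It may not, because the share lost can change during storage and shift the date.

**How can she tell whether her drink is affected?** Evidence across juices is limited, so she should split her earliest and latest extracts and calculate the percentage shortfall as 100 × (1 − clarified-first result / reacted-first result).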